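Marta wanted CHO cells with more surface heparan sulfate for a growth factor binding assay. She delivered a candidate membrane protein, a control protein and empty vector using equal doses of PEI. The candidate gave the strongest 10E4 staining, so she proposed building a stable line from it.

Repeat the comparison with Lipofectamine, including untreated cells to verify that lipid plus empty vector leaves staining unchanged. PEI promotes heparan sulfate internalization, and equal dosing cannot cancel a loss that one protein counteracts. Marta's candidate might only preserve what her controls lose, which would give a stable line no advantage. She should proceed if, at similar surface expression, it lifts staining above controls and untreated cells with both reagents. A PEI-only recovery toward untreated levels suggests protection. Evidence for protection is thin, so it needs testing in her CHO cells.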